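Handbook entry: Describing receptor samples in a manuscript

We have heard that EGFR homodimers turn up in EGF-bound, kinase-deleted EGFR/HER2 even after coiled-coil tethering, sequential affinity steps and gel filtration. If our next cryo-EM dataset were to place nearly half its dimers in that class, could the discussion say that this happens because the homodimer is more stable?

1. Notice that the figure would be a particle count. Call it that, because freezing and particle selection could favor homodimers.
2. State plainly that, without tethers, the EGF-induced homodimer is much more stable than EGFR/HER2. Say this probably contributes to the mixture, since the count cannot establish a cause.
3. Measure the solution's EGFR:HER2 molar ratio, R, by quantitative mass spectrometry. If only these dimers are present, the heterodimer fraction is 2/(R + 1).
4. Attribute bulk activity to "the preparation" until you have excluded or subtracted the homodimer's contribution.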